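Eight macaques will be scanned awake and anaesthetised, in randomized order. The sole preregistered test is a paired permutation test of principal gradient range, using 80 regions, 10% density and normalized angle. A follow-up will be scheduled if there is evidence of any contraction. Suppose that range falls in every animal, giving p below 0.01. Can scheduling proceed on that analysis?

Model answer: The method discards weak connections and compresses similarities, which can make unlike conditions resemble each other. Probably for this reason, it can miss contractions that cosine similarity or 50–90% density reveals. A null result would therefore be poor grounds for cancelling.

That error requires a failure to detect, however, and here the contraction is detected. A valid permutation test controls false positives however insensitive the measure, and preregistration rules out having picked favourable settings. The decision also depends only on whether contraction occurs, so its exact size is immaterial.

The team should report the result with its settings and schedule the follow-up as planned.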